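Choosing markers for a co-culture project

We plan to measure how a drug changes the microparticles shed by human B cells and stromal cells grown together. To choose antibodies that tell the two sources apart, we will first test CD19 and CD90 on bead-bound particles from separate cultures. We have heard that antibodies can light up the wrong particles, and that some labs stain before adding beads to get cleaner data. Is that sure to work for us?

No. CD19 and CD90 antibodies each stain both B-cell and stromal particles on beads, even when staining comes first. Reversing the order may help with background from the beads themselves. To expose wrong-lineage staining, you need particles that lack the antigen.

1. Prepare particles identically from at least two negative cell types per antibody. This step matters most. For CD19, use stromal cells and platelets. For CD90, use B cells and platelets. Platelet particles stay negative with both antibodies, so alone they would falsely reassure you.

2. Match test and negative particle amounts and antibody concentrations, so that loading cannot explain a difference. Include an isotype and antibody alone for background, and CD41 on platelet particles to show that the assay works.

3. Test each antibody on blocked beads without particles, since a block can fail. Glycine with 5% bovine serum albumin can suffice in small-vesicle assays. If the beads are clean, stain after coupling.

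4. If background remains, try staining first. Incubate 15 µg of particle protein (60 µg for the platelet positive control) with 10 µl of titrated antibody in 100 µl PBS for 15 minutes. Wash at 20,000 × g for one hour at 4°C to remove free antibody. Resuspend in 1 ml PBS, add 1 µl of 4 µm aldehyde sulfate beads, and rock gently overnight at 4°C. Wash at 300 × g for 10 minutes. Treat all controls alike.

5. Inspect the antibody-only and negative particle tubes before changing washes. False staining most likely reflects target-independent binding to particles, with debris and aggregates as lesser candidates. Pelleting can retain aggregates at 100,000 × g and might at this lower speed.

6. Repeat with fresh preparations, because a false marker would credit the drug's effect to the wrong cells. Advance an antibody only if it consistently exceeds every negative. If neither does, record no specific staining and do not use this pair to assign particle origin.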